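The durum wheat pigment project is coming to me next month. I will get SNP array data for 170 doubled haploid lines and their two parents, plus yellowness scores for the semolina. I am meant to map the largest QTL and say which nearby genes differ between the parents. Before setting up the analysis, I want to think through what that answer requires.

A rushed list could describe allelic differences in genes that one parent has lost. In oilseed rape, one segment replaced by its duplicated homoeologue still yields a cleanly segregating SNP. Whether durum does likewise is unsettled, so I will check.

Why would a missing segment give a call? The rapeseed probe probably reads the homoeologous copy as the other allele, but it could be reading a linked sequence beyond the deletion. Showing loss would not separate these explanations, and my procedure is the same under both.

The essential step is to inspect calls before filtering removes the failures. If consecutive markers drop out in one parent and about half the lines, I will group lines by that block, despite any clean SNP inside, and compare yellowness.

Next I would align tenfold long reads from that parent to the intact parent's assembly, discarding secondary alignments. Depths near zero and twice the chromosome average, over the segment and its homoeologue respectively, indicate replacement. I would then sequence both junctions.

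If calls and both parents' depths are normal, I will compare alleles. If there is a replacement, missing and doubled genes both go on my list.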